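Seeing equal beat durations in two electrically paced heart cell lines, you might hastily call them alike. But pacing can hide a genetic difference, probably by triggering beats before their starting voltages diverge. Giving living samples identical handling does not ensure a fair comparison, because the handling itself can affect them unequally.

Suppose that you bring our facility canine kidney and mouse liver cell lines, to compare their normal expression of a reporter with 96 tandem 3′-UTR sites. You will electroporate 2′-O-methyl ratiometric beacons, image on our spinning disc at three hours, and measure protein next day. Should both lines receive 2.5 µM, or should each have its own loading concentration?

A common dose resembles a common pacing rate. If it boosts expression in just one line, it could conceal a real difference or invent one. Unlike pacing, though, loading can be made gentler simply by dilution.

These beacons raise mRNA and protein in fibrosarcoma cells at 1.6–4.8 µM, probably by stabilisation, but do not in hamster ovary cells. Yours could go either way, so we recommend individual doses. Titrate each against coding-region single-molecule FISH and take the lowest concentration at which detection levels off, trying 0.4–0.8 µM first. Then check mRNA and protein separately, at three and 24 hours, against that same line electroporated without probe.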